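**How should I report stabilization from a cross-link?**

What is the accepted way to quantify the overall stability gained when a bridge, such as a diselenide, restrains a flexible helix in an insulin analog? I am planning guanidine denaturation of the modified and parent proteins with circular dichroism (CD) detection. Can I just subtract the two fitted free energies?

Do the subtraction, but pair it with an estimate from amide hydrogen exchange. In diselenide-anchored glargine, the slowest core amide exchanges almost as fast as in the parent, despite a two-state CD prediction of roughly fivefold slowing. That is established for that one bridge. For other links on flexible helices, treat it as grounds for checking.

What matters most is running both proteins through both experiments with buffer, pH and temperature matched and as little dimer as possible. Follow the most protected amides through successive NMR spectra in D2O and fit their decay rates. Your second estimate is RT ln(parent rate/modified rate).

If it comes out well below the CD difference, you have found a conflict without finding its source. Conceivably CD is crediting the whole fold with one helix's improvement. It is also possible that the gain is real and the amides exchange without complete unfolding.

Use the CD number when the two agree within error. Otherwise, list both by technique and leave the word "global" off each.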